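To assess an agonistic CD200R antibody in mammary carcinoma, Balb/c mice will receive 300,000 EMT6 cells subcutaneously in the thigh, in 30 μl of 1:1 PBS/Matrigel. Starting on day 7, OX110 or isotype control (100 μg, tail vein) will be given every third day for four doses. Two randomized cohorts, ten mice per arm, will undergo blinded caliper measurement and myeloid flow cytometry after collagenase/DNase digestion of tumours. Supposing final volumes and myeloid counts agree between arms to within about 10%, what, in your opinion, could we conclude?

Before interpreting a null, I would check whether enough antibody could reach the tumour. Your 100 µg dose is about 4 × 10¹⁴ molecules, giving roughly 600 nM in a millilitre of plasma. If a 100 mg tumour takes up about 0.5% of that, it receives 2 × 10¹² molecules. Ten million myeloid cells with 10,000–100,000 receptors each offer roughly 10¹¹–10¹² sites. Supply should therefore match or exceed demand, even before repeat dosing. By day 7 vessels should be growing in, and 15 µl of Matrigel is little barrier over days. Necrotic pockets may be underexposed, but hiding an effect would require most relevant cells to be missed, which is unlikely, particularly as incoming monocytes meet the antibody in blood.

The other question is whether exposure lasts. OX110 is a rat antibody, so anti-rat responses could speed clearance after roughly seven to ten days. Your doses span only nine days, with an initial half-life probably of days, so this would mainly weaken the last dose. An appreciable effect should already have separated the growth curves.

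You could reasonably conclude that OX110, at this dose and schedule, has no substantial effect on the growth of established subcutaneous EMT6 tumours or on the myeloid numbers measured. With twenty mice per arm overall and an assumed 30–40% spread in volumes, the uncertainty is roughly ±20–25%, so modest effects remain possible. The result would not exclude changes in myeloid function, effects on tumour establishment or metastasis, or a role for endogenous CD200R signalling.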